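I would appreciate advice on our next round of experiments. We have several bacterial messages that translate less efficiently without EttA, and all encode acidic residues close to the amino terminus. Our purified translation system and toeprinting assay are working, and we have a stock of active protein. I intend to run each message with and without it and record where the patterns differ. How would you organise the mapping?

I would make one more protein first: EttA-EQ2, in which glutamines replace both catalytic Walker B glutamates. Keep its expression repressed until induction, as it stops growth. You need it because a true rescue site can be blank in both of your proposed lanes, probably through ribosome loss when EttA is absent. Unable to hydrolyse ATP, the mutant can pin ribosomes at that site.

1. Pair every message with a version whose acidic motif is changed to asparagine or glutamine. Prioritise the first 20 residues, since dependence fades by about 30.
2. Test both versions with buffer, active EttA and the mutant, beginning at 5 µM protein.
3. Add thiostrepton initiation markers, ladders and ribosome-free samples.
4. Expect the mutant to catch some ribosomes at the start while others continue. Titrate it down if no internal bands appear.
5. Score only stops that neutralisation abolishes under matching treatment, and count back 15–16 nucleotides for the P site.

Not every acidic pair matters, and this strategy has had little testing, so verify each assignment with point mutations in a reporter.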